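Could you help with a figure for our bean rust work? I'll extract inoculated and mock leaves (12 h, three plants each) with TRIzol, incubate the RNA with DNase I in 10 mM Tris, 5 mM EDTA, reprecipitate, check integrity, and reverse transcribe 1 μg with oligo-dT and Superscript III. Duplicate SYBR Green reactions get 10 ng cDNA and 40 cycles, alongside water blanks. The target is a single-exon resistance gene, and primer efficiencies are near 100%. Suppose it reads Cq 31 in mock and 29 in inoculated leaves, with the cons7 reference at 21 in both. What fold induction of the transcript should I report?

Two cycles at full efficiency, against an unchanged reference, means four times as much template. For that to mislead despite intact RNA and clean blanks, some template would have to be something other than cDNA, which points to your DNase step. DNase I needs magnesium and calcium, so in Tris with 5 mM EDTA it will be essentially inactive. Genomic DNA carried through TRIzol will reprecipitate with the RNA, and your single-exon gene will give the same product and melting curve from either template.

Your checks would miss this. Water blanks contain no leaf DNA, and oligo-dT priming doesn't stop genomic DNA from amplifying in the PCR. The cons7 template is roughly a thousand times more abundant than the mock target, so its Cq would barely move.

Could there be enough DNA to matter? A haploid bean genome weighs about 0.6 pg, so just 0.1 to 1% contamination of a 10 ng input supplies roughly 15 to 170 copies. That is plausible carryover, and a Cq of 31 typically represents some tens of copies. DNA could therefore supply much or all of your mock signal. Equal contamination would make the true induction larger than fourfold, while unequal contamination could create the whole difference.

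I wouldn't report a fold induction from these readings. Digest the RNA in the proper magnesium and calcium buffer, adding EDTA only afterwards to stop the reaction, and run a no-reverse-transcriptase control for every sample at matched input. Those controls should be negative or at least five cycles later than the corresponding cDNA. If the two-cycle difference survives that, you can report about fourfold.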